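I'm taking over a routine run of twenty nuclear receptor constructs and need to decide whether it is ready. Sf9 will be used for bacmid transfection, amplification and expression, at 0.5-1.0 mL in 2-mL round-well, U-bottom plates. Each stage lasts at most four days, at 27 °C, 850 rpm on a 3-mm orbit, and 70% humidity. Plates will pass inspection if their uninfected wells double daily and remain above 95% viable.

What does that inspection actually test? It watches the only cells on the plate that won't increase in size. In any stirred suspension, the biggest particles are the first to drop out, because settling velocity follows diameter squared. Watching the smallest gives reassurance precisely where failure is least likely.

My producing cells will swell as the virus takes hold, and 850 rpm won't keep them up. The uninfected wells could pass every time while amplification and expression vary from well to well. I might then spend weeks redesigning receptors that had nothing wrong with them.

So the speed has to change first. With these wells and this orbit, infected Sf9 need about 1,200 rpm, and I'll set that for all three stages, without lowering it for fear of shear. As the number rests on one laboratory's optimization, I'll also add an inspection of visibly swollen cultures at each working volume. I'll sample the upper liquid straight after stopping, resuspend, and sample again. If the second count is higher, I'll correct the settling before judging any construct.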